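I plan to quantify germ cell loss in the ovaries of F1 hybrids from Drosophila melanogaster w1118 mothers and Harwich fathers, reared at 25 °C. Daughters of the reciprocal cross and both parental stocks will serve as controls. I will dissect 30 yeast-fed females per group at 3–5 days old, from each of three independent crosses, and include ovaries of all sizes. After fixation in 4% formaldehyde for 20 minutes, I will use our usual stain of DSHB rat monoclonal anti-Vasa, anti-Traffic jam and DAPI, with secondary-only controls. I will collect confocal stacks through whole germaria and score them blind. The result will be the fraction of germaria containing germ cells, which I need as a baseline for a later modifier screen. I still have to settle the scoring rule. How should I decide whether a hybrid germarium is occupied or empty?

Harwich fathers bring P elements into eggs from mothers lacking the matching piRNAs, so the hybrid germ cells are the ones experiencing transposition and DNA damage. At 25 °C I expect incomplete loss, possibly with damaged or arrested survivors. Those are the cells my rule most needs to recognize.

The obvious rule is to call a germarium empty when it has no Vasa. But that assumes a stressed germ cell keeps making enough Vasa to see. Is there a concrete reason to doubt that here? Vasa is the standard marker for surviving germ cells in dysgenic ovaries, where the damage kills germ cells and leaves the soma behind. A negative would be misleading if the cells made a form of Vasa that my monoclonal could not recognize, as might happen with a father from another species. But w1118 and Harwich are both D. melanogaster. These are hybrids between strains, and the antibody should detect the product of either allele, as the two parental stocks will confirm.

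I will therefore keep the usual stain and call a germarium occupied if the complete stack contains at least one cell with an intact nucleus and clear cytoplasmic Vasa. Otherwise it is empty, and pyknotic debris will not count. Traffic jam and DAPI will locate the germaria, including collapsed ones, and I will accept a batch only if the controls stained alongside it show normal Vasa. The baseline will be occupied germaria over all germaria scored, summarized by female within each cross.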